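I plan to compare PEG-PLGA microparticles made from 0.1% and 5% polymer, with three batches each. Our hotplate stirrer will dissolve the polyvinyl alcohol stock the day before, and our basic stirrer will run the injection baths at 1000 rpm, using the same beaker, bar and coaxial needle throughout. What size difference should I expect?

Your mention of two stirrers made me pause, since switching tools can move a result further than its error bars suggest. In cancer genomics, two standard ways of quantifying a weakly expressed gene can support different survival conclusions in the same patients. Likewise, two stirrer models at one setting can give diameters about a third apart, probably by breaking up droplets differently.

To distort a comparison, though, that requires particles formed on different machines. Your hotplate only prepares a shared stock, and every droplet forms on the basic stirrer.

Expect the 5% particles to be clearly larger, roughly two to three times the diameter. Run the six batches as planned, and attribute the difference to polymer concentration.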